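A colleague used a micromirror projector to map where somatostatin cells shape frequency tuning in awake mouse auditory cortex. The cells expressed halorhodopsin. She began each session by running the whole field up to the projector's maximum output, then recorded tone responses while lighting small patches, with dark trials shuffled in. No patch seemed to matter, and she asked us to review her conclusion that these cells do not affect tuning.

The conclusion is unresolved because of how the sessions began. Inhibition stabilizes recurrent excitation, and removing too much can abolish sound responses and leave cortex lastingly bursty. Her patches may have been probing an already disrupted circuit. Shuffled dark trials would share that state, and she has no earlier baseline.

She should repeat the map in unexposed mice, first recording spontaneous firing, burstiness, and tone responses. Using the mapping patches, she should give brief pulses in silence, start dim, and stop at the first clear rise in local firing. A provisional target for 100 × (on − off)/off is 25–100%, to be recalibrated for her optics. She can then map at that intensity, omitting the full-field ramp.

The lasting change is one lab's unquantified observation, and bright light has given mixed results elsewhere. Projector output also does not measure silencing strength. She should therefore repeat her dark measurements after calibration and at the end. If they hold steady, the map is interpretable, although partial suppression could still miss a contribution.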